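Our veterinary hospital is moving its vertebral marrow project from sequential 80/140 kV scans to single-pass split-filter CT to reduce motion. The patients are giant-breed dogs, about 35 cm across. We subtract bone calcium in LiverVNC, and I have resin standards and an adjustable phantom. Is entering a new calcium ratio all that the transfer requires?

You must also disable the iodine beam-hardening correction. Ratios can grow with size in sequential scans, where overcorrection leaves calcium behind and understates it by around a fifth. Split-filter ratios can instead shrink, and the correction apparently pushes them near or past one. Since estimated calcium scales with 1/(R − 1), images can saturate bright or dark.

Evidence is limited to one scanner, so measure your own slope of low-energy against high-energy HU at 20 and 35 cm. Enter the 35 cm slope, recalibrate with the correction off, and verify that subtracted standards match plain resin.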